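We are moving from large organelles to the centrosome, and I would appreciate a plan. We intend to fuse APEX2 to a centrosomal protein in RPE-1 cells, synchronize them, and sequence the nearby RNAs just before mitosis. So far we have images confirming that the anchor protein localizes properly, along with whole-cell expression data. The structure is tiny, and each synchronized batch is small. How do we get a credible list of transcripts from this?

The standard recipe uses 0.5 mM probe, a dose borrowed from protein work that gives up RNA you cannot spare. Raising biotin-phenol to 5 mM buys yield at the price of substantially more off-target RNA. Your most useful change is 5 mM biotin-aniline, which improves recovery without an evident spatial penalty. That rests on HEK293T cells and is not a proven optimum, so your system needs a pilot.

1. Consider building the fusion with APEX2 L242F, for up to roughly twice the RNA. Image it, since this variant leans slightly more toward the cytoplasm. Make a cytosolic version of the same enzyme too.
2. Incubate cells for 30 minutes at 37°C in medium with 5 mM biotin-aniline. Include a 0.5 mM arm in the pilot.
3. Apply 1 mM hydrogen peroxide for 10 seconds. With L242F, a full minute adds little.
4. Quench three times using 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Isolate RNA at once, digest with DNase, save an input sample and capture on streptavidin. Treat this as an endpoint, because the complete reaction is toxic even though the probe is well tolerated.
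5. Run RT-qPCR on equal cDNA fractions. Percent recovery is 100 × k × 2^(Ct_input − Ct_enriched). To get k, divide the input RNA mass reverse transcribed by the mass used for pulldown, then by the fraction of eluate reverse transcribed.
6. Divide recovery of an expected centrosomal mRNA by that of an expressed nuclear RNA. Continue with 5 mM if yield rises and this ratio holds.
7. Sequence the fusion and cytosolic samples after identical synchronization and labeling. A no-peroxide control alone cannot distinguish local RNA from general cytosolic labeling. Set the enrichment cutoff by ROC analysis of known positives and negatives.
8. Verify new candidates by single-molecule FISH.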